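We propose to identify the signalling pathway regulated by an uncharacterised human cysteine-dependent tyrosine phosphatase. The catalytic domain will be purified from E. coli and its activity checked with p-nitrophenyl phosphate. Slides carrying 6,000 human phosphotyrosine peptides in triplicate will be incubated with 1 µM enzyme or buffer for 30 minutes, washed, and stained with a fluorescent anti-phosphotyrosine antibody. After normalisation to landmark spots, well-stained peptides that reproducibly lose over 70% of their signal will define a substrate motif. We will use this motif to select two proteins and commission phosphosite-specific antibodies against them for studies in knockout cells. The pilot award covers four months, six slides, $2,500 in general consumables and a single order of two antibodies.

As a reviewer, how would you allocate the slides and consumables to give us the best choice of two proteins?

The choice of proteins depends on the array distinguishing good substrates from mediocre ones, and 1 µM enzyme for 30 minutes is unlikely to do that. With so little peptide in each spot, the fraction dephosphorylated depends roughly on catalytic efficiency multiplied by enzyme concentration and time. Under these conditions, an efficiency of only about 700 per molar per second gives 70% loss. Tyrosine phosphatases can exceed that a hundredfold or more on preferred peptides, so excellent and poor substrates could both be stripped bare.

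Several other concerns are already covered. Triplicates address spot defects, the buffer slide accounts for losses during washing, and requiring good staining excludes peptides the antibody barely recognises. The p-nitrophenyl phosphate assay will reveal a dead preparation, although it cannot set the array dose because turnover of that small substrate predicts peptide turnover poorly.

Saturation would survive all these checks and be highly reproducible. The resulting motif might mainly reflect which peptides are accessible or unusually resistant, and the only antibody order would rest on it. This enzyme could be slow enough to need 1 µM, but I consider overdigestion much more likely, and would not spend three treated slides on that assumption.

Before giving every slide to a titration, however, I would ask whether a dim spot has actually lost phosphate. The stain reports only antibody binding. Enzyme that stays on a peptide could cover the phosphotyrosine, and a bacterial contaminant could damage the peptide. Either effect could be reproducible, selective for sequence and dependent on dose, so dilution alone risks giving a convincing motif for the wrong activity.

I would assign two slides to buffer and three to active enzyme at 10 nM, 100 nM and 1 µM, which addresses saturation. The sixth should receive an identically purified catalytic cysteine mutant at 1 µM. Spots that also fade with the mutant remain unresolved, since it may trap real substrates.

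Allow about $900 for mutagenesis, purification and staining, and $1,600 for six to eight soluble phosphopeptides and a phosphate release assay. Choose these from the hits most sensitive to active enzyme, and treat the motif as provisional. Order antibodies only after measuring product, against the two sites on different proteins that are dephosphorylated most efficiently.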